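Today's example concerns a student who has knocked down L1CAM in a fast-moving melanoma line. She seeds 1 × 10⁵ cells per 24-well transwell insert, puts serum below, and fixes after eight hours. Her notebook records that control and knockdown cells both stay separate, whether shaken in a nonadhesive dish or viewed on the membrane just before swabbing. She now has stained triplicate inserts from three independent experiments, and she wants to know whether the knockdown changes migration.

Whenever someone alters an adhesion molecule, ask whether one line could be holding itself on top of the filter. That happens when cells differ in how strongly they stick together and are given enough neighbours and enough time to aggregate. The stickier line then looks slow, even if its individual cells are faster. In that case, you would seed about twenty thousand cells, fix early and run dense inserts alongside.

Now look at her notebook. Neither line clusters when shaken, and neither has clustered on the membrane by the end of the actual assay. There are no aggregates to trap anything. She can use the inserts she has and count them in the standard way, so let us go through it.

First, she has someone code the membranes, so that she cannot favour either line.

Second, she checks that the upper faces were swabbed clean, because leftover cells could be mistaken for migrants.

Third, she photographs five fields at preset positions on every underside, always at the same magnification. She counts the cells, taking care not to count pores.

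Fourth, she averages the fields within each insert, and then the inserts within each experiment. That leaves three pairs of numbers. Remember that extra fields improve an estimate, but they do not add independent experiments.

Fifth, she divides knockdown by control within each pair and plots all three ratios. A paired t test on the logarithms of the means is a reasonable test, and she should give the confidence interval too, since three experiments leave considerable uncertainty.

Finally, she confirms that viability was comparable at seeding, and records the density and duration in her legend.

If the ratio is convincingly below one, she concludes that the knockdown reduces migration towards serum. If it is convincingly above one, the knockdown increases it. Here the straightforward reading is the right one.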